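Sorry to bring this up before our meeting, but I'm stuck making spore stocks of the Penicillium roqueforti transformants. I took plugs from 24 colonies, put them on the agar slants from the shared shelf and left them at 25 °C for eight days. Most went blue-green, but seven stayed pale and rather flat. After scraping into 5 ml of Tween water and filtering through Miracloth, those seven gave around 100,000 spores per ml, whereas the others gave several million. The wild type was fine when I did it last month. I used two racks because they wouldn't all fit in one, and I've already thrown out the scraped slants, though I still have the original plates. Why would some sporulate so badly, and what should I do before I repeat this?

I'd suspect the slants first. A shared shelf can hold different media or old batches that look alike, and either could give pale, flat growth. Were the seven together in one rack? That would suggest a different batch or incubation conditions. Tight caps are the next possibility, since poor air exchange suppresses sporulation. A real transformant defect is possible, but comes third.

Your original plates are all you need to find out:

1. Subculture the seven onto fresh selective plates to keep them safe and confirm resistance.
2. Make one labelled batch of potato dextrose agar slants. Inoculate the seven, two good transformants and the wild type in duplicate, spreading the inoculum over the surface.
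3. Incubate them in one rack at 25 °C with loose caps. Harvest when blue-green, usually at seven to ten days, and give pale ones two weeks.
4. If they recover, make your stocks. If they stay pale beside green controls, purify single colonies and check the construct, as its effect or insertion site may be responsible. Pool several plates for spores, or freeze mycelial plugs in 20% glycerol.

The 17 good stocks don't need repeating. Keep the weak suspensions too, as 100,000 spores per ml is plenty for streaking or inoculating the new slants.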